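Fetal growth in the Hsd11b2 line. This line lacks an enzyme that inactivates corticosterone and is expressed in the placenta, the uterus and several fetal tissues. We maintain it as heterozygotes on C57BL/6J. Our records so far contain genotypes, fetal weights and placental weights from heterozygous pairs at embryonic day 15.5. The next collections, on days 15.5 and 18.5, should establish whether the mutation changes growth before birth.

1. Alongside the intercrosses, mate wild-type pairs from our colony for both collection days, matching age and parity. This matters most, because wild-type littermates have a mutant mother and mutant neighbors. Any hormonal effect on the whole litter cancels when littermates are compared.

2. Record nulls, heterozygotes, wild-type littermates and offspring of wild-type pairs separately. Pooling the wild types would blur the shared effect.

3. Calculate null minus wild-type littermate for the genotype effect, and wild-type littermate minus offspring of wild-type pairs for the shared effect. Add them for the total departure from normal.

4. Analyze each day separately, since effects can reverse. Fit cross, genotype, sex and litter size, with litter as a random effect.

5. Choose litter numbers from pilot between-litter variance, because dams are the replicates between crosses.

6. Rely on littermates alone only if the wild-type groups agree within a narrow confidence interval. If they differ, check mating times and litter sizes, then report both baselines. The evidence for this design comes from Dio3 on one background, so our line needs its own check.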